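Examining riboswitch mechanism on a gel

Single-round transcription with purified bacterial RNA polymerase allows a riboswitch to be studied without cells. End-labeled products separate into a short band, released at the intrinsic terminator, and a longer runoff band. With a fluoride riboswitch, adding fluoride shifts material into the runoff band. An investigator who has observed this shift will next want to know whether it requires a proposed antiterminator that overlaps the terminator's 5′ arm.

Transposing the partners of every overlapping terminator pair seems a clean test, since complementarity, GC content, and the U-tract all survive. Yet four transpositions beside the loop can suffice to weaken termination, producing runoff where little was expected. This figure comes from cellular reporters of one terminator, so the tolerance must be measured for each system.

Prepare templates with one, two, three, and successively more transposed pairs, proceeding independently from both ends of the overlap. For each, and for the wild type, also prepare a template omitting the aptamer and the antiterminator's upstream strand. Transcribe all under identical conditions, testing complete templates with and without fluoride. Readthrough is R/(R + T), where R and T are the background-corrected runoff and terminated band intensities.

Trust only mutants whose truncated templates behave like truncated wild type, judged against replicate error and the fluoride response. The smallest of these that terminate regardless of fluoride support the model, particularly when both series concur. Excess runoff from a truncated template reveals terminator damage, while excess confined to the complete template suggests upstream misfolding.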